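When two processes can deliver one result, the failure of either may leave that result intact. Lamins, the proteins of the mesh inside the nuclear envelope, provide an example. Both assembly and a lipid anchor keep many of them at the envelope, so a mutant that assembles poorly can sit in the right place. Testing it without the anchor uncovers the fault.

Another arises in bacteria engineered to read a stop codon as phosphoserine. If their termination factor is absent, a missed insertion is patched with an ordinary amino acid. Full-length protein accumulates even when most lacks phosphate, and the phosphorylated share must be measured directly. Neither position nor quantity reveals which process was responsible.

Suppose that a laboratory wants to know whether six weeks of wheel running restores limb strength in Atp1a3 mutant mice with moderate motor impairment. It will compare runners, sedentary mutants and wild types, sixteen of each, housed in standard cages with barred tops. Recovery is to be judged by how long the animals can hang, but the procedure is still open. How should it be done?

Hanging, too, can be achieved by different means, particularly on the handiest apparatus, an inverted cage top. Impaired mice can match wild types there, probably by keeping still, hooking their hind paws and wrapping their tails. Those holds resemble the lamin's anchor, and a full minute, like a full-length protein, looks the same however it was obtained. Sedentary mutants could appear healthy, leaving no benefit to detect.

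The remedy borrows from both examples. Observe the means directly, by filming the cage-top test and scoring movement, hooking and wrapping. Then reduce the alternatives, using a metal rod 3 mm across and about 90 cm long, fixed between posts 60 cm above padding. This also demands coordination, so improvement will not isolate muscle force. Give three trials of up to 60 seconds and analyse each separately, counting arrival at a post as success. Judge recovery by whether runners hang longer, lift their hindquarters and travel more often than sedentary mutants.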